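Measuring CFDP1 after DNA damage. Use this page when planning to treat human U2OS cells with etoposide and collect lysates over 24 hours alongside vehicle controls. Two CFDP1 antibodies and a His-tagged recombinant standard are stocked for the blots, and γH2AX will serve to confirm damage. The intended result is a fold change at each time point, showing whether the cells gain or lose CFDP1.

A fold change is meaningful only for the right band, and agreement between two antibodies near the standard does not guarantee that. Mouse Cfdp1 appears to run around 45 kDa, while a shared signal around 50 kDa is probably another protein. Because this depends on one knockdown line and blots judged without quantification, confirm the band in U2OS first.

1. Prepare control and CFDP1 knockdown cells, and measure the transcript. Check borrowed lines too, since a catalogued knockout can still make full-length RNA. A partial knockdown can suffice.

2. Choose antibodies against unrelated regions, raising one if necessary. Antibodies to different parts of the protein are less likely to make the same mistake.

3. Blot equal amounts of both lysates and stain for total protein. Depletion can change many transcripts, including housekeeping ones, so a single reference protein may mislead.

4. Include untagged recombinant CFDP1 to mark position. An acidic FLAG tag retards the protein beyond its added mass, and any such effect of His remains unresolved. Tagged protein is still suitable for showing antibody recognition.

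5. Assess every candidate band separately, down to the faint ones. This step matters most. You are looking for one band that weakens with every antibody while the stain remains uniform.

6. Where an immunogen differs between species, test an extract from a divergent species. The species-specific antibody should detect the candidate only in the matching extract. A conserved-region antibody must detect it in both, to show that the target is present. Enrich on Phos-tag agarose if needed. A pass applies to that band alone.

7. Make the assignment before treating cells. A band that persists while another falls is probably off-target, so omit it. If none falls, record the identity as unresolved and report no fold change. Otherwise, quantify the knockdown-sensitive band across the etoposide series, normalized to total protein.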